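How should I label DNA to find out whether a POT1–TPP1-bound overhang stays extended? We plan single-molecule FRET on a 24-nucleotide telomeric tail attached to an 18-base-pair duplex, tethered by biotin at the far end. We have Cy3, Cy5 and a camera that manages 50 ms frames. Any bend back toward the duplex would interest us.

You want to detect contact anywhere along a region, using a probe that senses only its immediate surroundings. FRET falls so steeply with distance that an extra couple of nanometres between the dyes can turn an efficiency of 0.9 into 0.4.

Here the region is your duplex. If you put Cy5 only at the junction, as most people would, a tip that visits a site further in could give weak excursions, and you might call the complex extended.

A persistently low junction signal cannot rule out looping, so build in a comparison. Put Cy3 at the tip, and make three constructs with Cy5 at the junction and about four and eight base pairs inside. Four or five base pairs carries the dye nearly to the opposite helical face, and deeper is not always better. Measure each construct bare and bound in the same buffer, read hundreds of traces individually, and compare the excursions across positions before describing the shape.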